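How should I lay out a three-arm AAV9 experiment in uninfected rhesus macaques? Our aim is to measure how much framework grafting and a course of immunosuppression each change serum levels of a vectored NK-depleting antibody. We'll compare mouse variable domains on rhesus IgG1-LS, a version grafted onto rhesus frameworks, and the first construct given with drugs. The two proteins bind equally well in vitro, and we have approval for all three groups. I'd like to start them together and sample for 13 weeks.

Most people would run the three groups side by side with everything else held constant, and that is right here.

Grafting and immunosuppression can be wasted effort when the goal is simply to deplete cells and they are adopted only because the antibody came from a mouse. Unchanged mouse variable domains sometimes persist without either. Your goal, however, is to measure what those two interventions do. You need both arms however well the plain chimera performs, so there is no preliminary result to wait for.

1. Put both antibodies on the same rhesus IgG1 with M428L/N434S and a C-terminal C9 tag on the heavy chain, so that one ELISA format serves every group.
2. Use the same cassette throughout, with a CMV enhancer/chicken β-actin promoter, a furin site and P2A between chains, and three tandem miR-142 target sites in the 3′ UTR. Apply the same codon strategy to both constructs, and produce and titer them alike.
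3. Enroll AAV9-seronegative animals whose target allotypes all bind the antibodies. Randomize them to groups, balancing sex and weight.
4. Collect baseline serum and cells, and start the drug group on its approved regimen with a fixed stop date.
5. Give every animal 3 × 10^12 genome copies/kg in PBS, as six 0.5 mL injections, two apiece in deltoid, quadriceps and biceps. Include animals from every arm on each dosing day.
6. Sample weekly through week 13 for serum antibody, anti-drug antibodies, target counts and tag-positive cells. Assay each animal's anti-drug antibodies against the protein that it expresses.
7. Compare each intervention with the plain chimera, using the animal as the unit of analysis. Report week 13 concentration and area under the concentration curve, with confidence intervals, alongside the anti-drug antibody time courses.

A large difference and a negligible one would both answer your question, so start all three arms together as planned.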